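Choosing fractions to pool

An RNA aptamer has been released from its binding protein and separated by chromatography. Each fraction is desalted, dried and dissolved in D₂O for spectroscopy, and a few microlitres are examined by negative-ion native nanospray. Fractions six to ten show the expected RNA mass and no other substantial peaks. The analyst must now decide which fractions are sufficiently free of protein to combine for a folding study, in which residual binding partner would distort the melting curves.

Pooling on these spectra assumes that contaminating protein would have been visible. Heavy water undermines that assumption. It can almost abolish the negative-ion signals of proteins and peptides, probably through extensive sodium adduction, while having little effect on RNA, neutral polysaccharides or exceptionally acidic proteins. A contaminated fraction may therefore look pure, even after desalting.

Before combining anything, prepare a portion of each fraction in H₂O at the same concentration. Spray the H₂O and D₂O portions through emitters of equal size, recording both polarities without retuning, and repeat each measurement. Calculate the following for the strongest protein peak in each polarity:

Loss factor = (signal-to-noise in H₂O) / (signal-to-noise in D₂O).

A far larger factor in negative mode, accompanied by more sodium adducts, indicates suppression. Where D₂O must remain, use emitters about 1 µm across, add ammonium acetate or apply in-source activation. None guarantees full recovery.

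Few proteins have been examined for this behaviour, so spike a portion with the smallest amount of binding protein that would matter. Pool only fractions that appear clean under conditions that reveal the spike.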